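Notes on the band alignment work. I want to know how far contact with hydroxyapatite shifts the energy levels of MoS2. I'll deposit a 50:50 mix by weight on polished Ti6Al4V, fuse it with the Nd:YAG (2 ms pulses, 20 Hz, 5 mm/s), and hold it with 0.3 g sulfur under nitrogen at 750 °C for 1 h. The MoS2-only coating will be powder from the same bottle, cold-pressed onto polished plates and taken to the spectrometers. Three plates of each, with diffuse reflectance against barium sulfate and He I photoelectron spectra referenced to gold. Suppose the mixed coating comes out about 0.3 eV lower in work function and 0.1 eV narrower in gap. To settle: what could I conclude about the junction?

Only the mixed coating sees the laser and furnace, so hydroxyapatite is confounded with processing. Laser fusion can strip sulfur, oxidise MoS2 and introduce titanium from the substrate. The sulfur anneal may refill vacancies, but it will not necessarily restore the original powder's state. Defects and altered surface chemistry can move the work function by a few tenths of an eV, and band tails can narrow the apparent gap by 0.1 eV. Processing alone could therefore explain both shifts, and I could not assign either to the junction. I'll make MoS2-only plates with identical laser and sulfur treatments, check stoichiometry by XPS, and use those as the reference.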